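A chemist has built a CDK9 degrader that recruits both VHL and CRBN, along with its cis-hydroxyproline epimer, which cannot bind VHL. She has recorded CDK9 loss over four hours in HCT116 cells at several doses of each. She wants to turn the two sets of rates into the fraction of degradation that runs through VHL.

Each observed rate arises from two things: how much compound is available inside the cell, and how efficiently the ligases use it. Take a simple model with low doses and additive ligases. For dose C, availability a, and ligase efficiencies v and c:

Parent rate = a(parent) × C × (v + c).

Epimer rate = a(epimer) × C × c.

With VHL's share s = v/(v + c) and g = a(epimer)/a(parent), division gives:

Epimer rate/parent rate = g × (1 − s).

One ratio cannot determine two unknowns, and a single stereocenter can change g. Equal rates fit an idle VHL, but they also fit doubled exposure with VHL doing half the work.

To cancel availability, keep the molecule fixed. Test the parent in matched wild-type and VHL-knockout cells, giving s ≈ 1 − knockout rate/wild-type rate. Use independent clones, and check additivity by seeing whether VHL-knockout and CRBN-knockout rates sum to the wild-type rate.

Too little evidence exists to predict g, so estimate it. Measure CRBN tracer displacement around four hours and calculate R = IC50(live)/IC50(lysed). When lysed values agree, g ≈ R(parent)/R(epimer).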